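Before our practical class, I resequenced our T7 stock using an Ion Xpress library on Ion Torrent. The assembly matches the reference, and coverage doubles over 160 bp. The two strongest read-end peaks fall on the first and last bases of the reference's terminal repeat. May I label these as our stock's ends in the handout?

Reading termini from edge peaks can mislead when a library lacks terminal DNA, because peaks and coverage then retreat together, sometimes by about 75 bp. Here, both peaks coincide with T7's independently established ends, so your library reaches the termini and there is no shortfall to investigate. Go ahead and use those coordinates. Start the map at the repeat's first base, show a 160 bp copy at each end, and cite the reference in your handout. You do not need additional Sanger sequencing.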